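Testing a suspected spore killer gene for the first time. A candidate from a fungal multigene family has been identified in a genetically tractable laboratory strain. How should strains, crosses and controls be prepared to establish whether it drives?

I would delete the candidate and ask whether the intact allele is overtransmitted in a cross to the otherwise isogenic deletion. Remove the whole locus, since one gene may encode both poison and antidote. Target unique flanks and sequence the junctions, because paralogs invite mistargeting. Make two or three independent isolates, with both mating types and an unlinked control marker.

If it is a fission yeast wtf gene, also sequence its closest paralogs, especially antidote-only ones, in both actual parents, using primers in unique flanks. Even in supposedly isogenic stocks, gene conversion can copy driver sequence into a paralog, creating an antidote that weakens or hides drive. How often is unknown. If you find such a tract, use another verified stock, or compare crosses with that paralog deleted in both parents.

Run these crosses together:

- Intact by deletion is the test. A killer gives more than 50% transmission and up to half dead spores.
- Intact by intact should give normal viability, since every spore is protected.
- Deletion by deletion shows whether the deletion itself harms spores.
- A neutral insertion of the same marker, crossed to wild type, should segregate 50:50.

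Dissect 30 to 50 tetrads per cross, and score at least 200 random spores from each of three replicates, confirming that parental cells were eliminated. Drive is convincing when the dead spores are specifically those lacking the candidate and the unlinked marker segregates evenly. Swap the parents' genotypes to catch parental effects.

A negative result may mean that a paralog supplies the antidote. Before calling the gene inactive, integrate a single copy with its native flanks and introns at a neutral site in a distant isolate or related species lacking close homologs, and cross it to an empty-vector integrant. Drive there also establishes sufficiency.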